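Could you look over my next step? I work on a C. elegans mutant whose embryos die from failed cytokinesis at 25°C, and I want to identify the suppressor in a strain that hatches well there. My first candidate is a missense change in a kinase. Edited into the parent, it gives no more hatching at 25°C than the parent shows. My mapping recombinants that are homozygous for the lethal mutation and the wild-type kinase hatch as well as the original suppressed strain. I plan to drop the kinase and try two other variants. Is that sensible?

Yes, and your recombinants are the reason.

Poor hatching in an edited parent would not be enough by itself. A variant can be required for rescue in the strain it came from and still do almost nothing when rebuilt and scored at the standard restrictive temperature. If the edit were your only evidence, I would ask you to compare it with the parent under slightly cooler conditions, and to restore the wild-type sequence in the suppressed strain before giving up on it.

Your crosses already answer the question that reversion would ask. Worms without the kinase variant keep full rescue, so the rescue does not need it. A cooler assay would not change that conclusion.

Use the recombinants to choose what comes next. Genotype them at both remaining sites, and see which variant consistently accompanies survival. Edit that variant into the parent, then count hatched larvae as a fraction of eggs laid at 25°C, with the parent and the suppressed strain alongside. Drop the kinase and go ahead with the other two.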